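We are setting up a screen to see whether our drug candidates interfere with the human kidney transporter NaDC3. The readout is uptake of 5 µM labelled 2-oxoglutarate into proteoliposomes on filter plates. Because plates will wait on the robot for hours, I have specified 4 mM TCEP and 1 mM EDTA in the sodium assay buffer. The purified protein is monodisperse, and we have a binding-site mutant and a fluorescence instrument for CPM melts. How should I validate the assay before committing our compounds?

Your buffer may already contain an inhibitor, so your vehicle wells could read almost the same as your blanks. TCEP is a tricarboxylate, present here at 800 times the substrate concentration. Its size is no protection, since dicarboxylate sites seem to need just two well-spaced carboxylates and can leave the remainder facing solvent. Ordinary vehicle controls would miss this because they contain TCEP too. The first three steps matter most.

1. List all ingredients bearing two or more acidic groups, including purification carryover, and regard them as inhibitors until cleared. EDTA belongs on the list, although it may well prove harmless.
2. Find out whether the protein survives the wait without reductant. If it does not, try 5 mM β-mercaptoethanol or cap TCEP at 0.5 mM.
3. Measure initial rates at 0, 0.1, 0.5, 2 and 4 mM TCEP, and titrate EDTA separately. Include protein-free wells and hold final pH, sodium and potassium constant. Screen only at concentrations that preserve the additive-free rate.
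4. Compare 4 mM TCEP with 4 mM mercaptoethanol to separate binding from redox effects. An active cysteine-free variant would also help, if one exists.
5. Look for a raised melting temperature with 10 mM neutralised TCEP, using a known substrate as the positive control. Start near 50 mM sodium, as very low sodium or high salt can hide shifts. A shift does not give an affinity.
6. Record dye blanks without protein, because TCEP increases CPM background. If the melt is obscured, try 8 µg protein per 50 µl.
7. Confirm that your mutant is folded and repeat the melt. A much smaller shift implicates the substrate site.

This concern rests on one bacterial relative, so your titration must decide the limit for NaDC3. The binding mode is also unknown. Check that extra oxoglutarate restores uptake before labelling any inhibition competitive.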